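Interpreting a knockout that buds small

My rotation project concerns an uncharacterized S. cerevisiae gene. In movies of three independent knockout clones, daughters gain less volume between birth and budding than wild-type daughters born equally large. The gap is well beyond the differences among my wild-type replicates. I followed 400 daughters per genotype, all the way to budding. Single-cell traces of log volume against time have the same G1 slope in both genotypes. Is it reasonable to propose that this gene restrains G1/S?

Best answer: It is reasonable, and the slopes are what settle it.

The usual worry with a small-budding mutant is that it simply builds volume slowly. Yeast daughters do not generally extend G1 to make up for moderately slower growth, so a sluggish strain can bud small on a perfectly normal schedule and resemble one that has lost an inhibitor. Such strains need to be judged on G1 minutes at matched birth size.

Your knockout is not in that position. The slope of log volume against time is the specific growth rate, and yours agree. Because ln(V_bud/V_birth) = slope × G1 duration, a smaller gain from the same starting size must come from a shorter G1. You have also already allowed for birth size and for variation between replicates.

Keep your volume analysis, show the slopes next to it, and present the gene as a candidate negative regulator. Restoring the gene should reverse the phenotype, which makes a sensible next experiment. Since your endpoint is a visible bud, leave open whether the gene acts on commitment to division or on bud emergence.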